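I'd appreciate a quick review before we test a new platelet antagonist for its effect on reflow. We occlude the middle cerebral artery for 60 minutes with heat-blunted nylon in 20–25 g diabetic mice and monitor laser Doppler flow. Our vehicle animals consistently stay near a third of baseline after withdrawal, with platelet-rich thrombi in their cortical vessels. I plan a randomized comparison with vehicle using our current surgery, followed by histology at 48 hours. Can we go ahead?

Yes, you can. The concern in filament experiments arises when removing bare nylon restores most of the flow by itself. An antiplatelet drug then has little opportunity to show a benefit, and coating the filament with collagen is a way to create a lasting deficit. Your controls already remain far below baseline, do so reproducibly, and have platelet thrombi. Coating is unnecessary and could worsen injury, so keep your present filaments.

Calculate group sizes from the variance in your existing vehicle records and the smallest improvement you would care about. Randomize concurrent drug and vehicle groups, and conceal allocation from the surgeon and assessors. Normalize each trace as 100 × signal / preocclusion baseline, confirm that occlusion takes it under 20%, and continue recording for an hour after the filament is out.

Specify beforehand that unsuccessful occlusions and vessel perforations are excluded, while weak reflow by itself is not grounds for removal. Compare average reflow between the arms, and check that swelling-corrected infarct volume and neurological function at 48 hours point the same way.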